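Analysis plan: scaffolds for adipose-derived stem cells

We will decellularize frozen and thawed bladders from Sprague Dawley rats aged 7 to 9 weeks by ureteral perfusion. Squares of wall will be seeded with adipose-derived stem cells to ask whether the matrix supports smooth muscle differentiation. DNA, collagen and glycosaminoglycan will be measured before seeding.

These measurements depend on how detergent leaves the organ. Relative to drainage through a cut apex, letting the bladder fill leaves two to three times the DNA and substantially less collagen and glycosaminoglycan per wet weight, for reasons that remain unsettled.

Because seeding squares requires no closed lumen, we will remove every apex before perfusion. Both ureters will then receive, at a pump rate of 3 ml/min, 1% Triton X-100 (6 hours), deionized water (1 hour) and 1% SDS (2 hours). Scaffolds will be washed thoroughly before assay and seeding.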